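Dear student,

How much can you tell about a molecule without knowing its competition?

The enzyme Cas12a uses a guide RNA to find a chosen DNA sequence. Add unrelated DNA, and the guide that was quickest in clean buffer can fall behind the others, probably because it holds the enzyme longer at partial matches.

Or take a protein that binds labelled DNA in a gel assay. Enough random DNA can erase its band even when it is highly selective, possibly because sheer numbers make up for a feeble grip. In both cases, the division of a scarce protein seems to depend on each rival's amount and strength together.

That brings me to your plan.

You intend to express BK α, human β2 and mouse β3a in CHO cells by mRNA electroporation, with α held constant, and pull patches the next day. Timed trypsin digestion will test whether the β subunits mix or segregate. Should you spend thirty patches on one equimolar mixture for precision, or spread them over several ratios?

Your subunits also contend for one partner, and equal inputs need not win equal shares. The α subunit stands where the scarce protein stood, and the β subunits replace the rival DNAs. If one takes nearly every site, both models predict nearly uniform channels, and no amount of replication will usefully separate them.

The analogies cannot name the winner, or show that affinity is responsible. It is simply known that in oocytes an equimolar mix looks like β2 alone, although mouse β3a expresses well by itself and inactivates two to three times faster. I would suspect as much in CHO cells.

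So spread your patches. Keep β2:α near 1:1 and use 4-, 8-, 12- and 24-fold β3a excesses, with an equimolar group and single-β controls to reveal whether the bias carries over. Use the same RNA stocks throughout. Write the effective β2 fraction as p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the β2 and β3a doses, and fit a single advantage s across all ratios before choosing between the models.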